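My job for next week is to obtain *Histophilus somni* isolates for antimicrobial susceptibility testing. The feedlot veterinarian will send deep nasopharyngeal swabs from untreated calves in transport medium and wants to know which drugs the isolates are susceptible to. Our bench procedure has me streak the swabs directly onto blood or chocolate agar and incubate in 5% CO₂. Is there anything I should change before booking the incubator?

I remember that *H. somni* can enrich from frozen calf swabs in aerated brain heart infusion with glucose, peaking near 14 h, after total 16S flattens at 10 h. That would matter if I were harvesting broth for sequencing. My swabs go straight onto plates, so there is no enrichment to time, and the organism's normal culture requirements apply.

I'll incubate the plates at 35–37°C, inspect them at 24 and 48 h, then purify and identify likely colonies for testing. I'm booking the 5% CO₂ incubator and following the bench procedure.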